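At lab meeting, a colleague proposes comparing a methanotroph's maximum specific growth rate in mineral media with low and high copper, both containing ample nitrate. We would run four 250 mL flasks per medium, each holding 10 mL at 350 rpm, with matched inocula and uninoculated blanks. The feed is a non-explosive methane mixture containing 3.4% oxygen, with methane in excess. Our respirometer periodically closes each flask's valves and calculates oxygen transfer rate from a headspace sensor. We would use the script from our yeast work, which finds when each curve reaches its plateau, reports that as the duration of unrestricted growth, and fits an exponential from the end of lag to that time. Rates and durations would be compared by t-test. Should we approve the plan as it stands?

Your script assumes that growth stays exponential until the curve flattens, so it is worth working out what flattens it here. Nitrate is ample and methane is in excess, which points to oxygen. At 3.4%, the medium holds about 38 micromolar at saturation, against roughly 230 in air. Assuming a transfer coefficient of 300 per hour for your small, rapidly shaken volume, supply tops out near 11 millimoles per litre per hour.

Could closing the valves starve the cells? The headspace contains about 0.33 millimoles of oxygen, and five minutes at peak demand removes about 0.01. A 3% dip is too small to worry about.

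The approach to the ceiling matters more. Dissolved oxygen falls as demand rises, reaching about 19 micromolar at half the ceiling and 8 at four fifths. Yeast respiration half-saturates at around a micromolar or less, so in air it runs freely almost to the plateau and turns a sharp corner. A methanotroph also needs oxygen for methane monooxygenase. With an illustrative half-saturation of 10 micromolar, its rate would already be down by about a sixth at half the ceiling and nearly half at four fifths. The curve would keep climbing well after growth had become restricted, and the script would fit that shoulder as exponential.

Would the error cancel between media? I would not count on it. It is known that copper switches many methanotrophs between soluble and membrane-bound monooxygenases, which differ in kinetics and growth yield. The shoulders could therefore differ, and four consistent replicates could make a fitting bias highly significant. Time to plateau would also reflect oxygen demand and flask capacity, overstating the unrestricted period.

I am confident that the plateau is an unsafe endpoint, although the size of the bias is uncertain. Approve the cultures, but change the analysis. Fit only the early stretch after lag where the logarithm of oxygen transfer rate has a constant slope, probably below about a third of the plateau. Compare those slopes as maximum rates under this gas mixture, and drop the duration comparison.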